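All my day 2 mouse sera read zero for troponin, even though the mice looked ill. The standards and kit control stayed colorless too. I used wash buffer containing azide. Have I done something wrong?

The azide is the likely culprit. It inhibits horseradish peroxidase, which most ELISA kits use to generate color. With blank standards and a blank kit control, the assay failed, so those zeros say nothing about your mice.

Before using more serum, check these in order:

1. Replace the wash with the kit's own buffer, or fresh azide-free PBS with 0.05% Tween 20 if the kit allows. Rinse the bottles and washer lines thoroughly, and check your diluents for azide too.
2. Mix a few microliters of working conjugate with 100 µL of TMB substrate. It should turn blue within a minute or two. If it doesn't, replace each reagent in turn to find the dead one.
3. Run one strip with a blank, a few standards and the kit control. Tick off each addition, since omitting the detection antibody or conjugate also gives a colorless plate.

If that strip develops normally, rerun the sera on fresh wells with a full curve. If it stays blank despite a good color test, make up fresh standard and detection antibody, then ask the supplier for a replacement kit if that fails.

Your remaining serum should be fine as long as it stayed frozen. Keep it at −80 °C until the test strip works, because repeated thawing can lower troponin readings.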